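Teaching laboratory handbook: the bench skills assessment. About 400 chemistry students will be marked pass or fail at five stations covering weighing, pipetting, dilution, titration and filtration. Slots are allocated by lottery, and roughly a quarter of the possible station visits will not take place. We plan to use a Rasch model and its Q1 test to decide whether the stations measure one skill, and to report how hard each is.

1. Fit only the marks actually awarded, using marginal maximum likelihood, and compute scalability H pairwise. With a quarter missing, inserting the model's likelier mark for each missed visit makes Q1 reject a sound model most of the time, despite the lottery. Leaving the gaps keeps false rejection much nearer 5%, though somewhat above it.

2. If the analysis needs a filled grid, draw passes at random with probability 1/(1 + exp(δ − θ)), where δ is station difficulty and θ is student ability. This avoids rounding, which causes most of the excess rejection. Fill only for students with at least three marks, and keep the others' real marks.

3. Retest students who attended every station, since false rejection there stays around or below 5%. This small group may miss real misfit.

4. Simulate many cohorts from step 1, delete a quarter of the marks randomly and by ability, and compare rejections and estimates before and after. The effect is established for simulated five-item scales, so this checks our assessment.

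5. Report difficulties and latent variance from step 1, because draws compress the difficulties. Consider replacing a station only if its misfit persists in step 2 or 3.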